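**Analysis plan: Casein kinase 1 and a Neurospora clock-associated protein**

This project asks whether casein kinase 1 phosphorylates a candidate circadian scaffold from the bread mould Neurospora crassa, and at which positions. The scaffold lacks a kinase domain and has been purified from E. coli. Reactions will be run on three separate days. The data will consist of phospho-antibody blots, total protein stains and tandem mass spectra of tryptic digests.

All outcomes will be expressed relative to a measured baseline from the same scaffold batch. Detection after the reaction is insufficient, because host kinases may already have phosphorylated the scaffold during expression.

**Starting material.** We will examine each band of untreated scaffold by blotting and mass spectrometry, allowing phosphate on serine, threonine and tyrosine. Existing evidence is too slight to predict whether we will find any. If none is detected, conventional controls will suffice.

**Primary outcome.** Using unsaturated images, we will calculate Δ = (P/S)complete − (P/S)no kinase, where P is phospho-signal and S is scaffold amount. A positive finding requires an increase that repeats across days and is absent without ATP, without scaffold and with inactive kinase. Ambiguous results will be retested with gamma-labelled radioactive ATP, which detects only new incorporation.

**Site assignment.** Treated and untreated digests will be analysed together. We will attribute only new or increased sites to the kinase and check that mutating them lowers incorporation. Uncovered sequence will be reported as undetermined.

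**Phosphatase treatment.** Dephosphorylation can be incomplete, so any pretreated scaffold will receive its own baseline measurement after the phosphatase is removed.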